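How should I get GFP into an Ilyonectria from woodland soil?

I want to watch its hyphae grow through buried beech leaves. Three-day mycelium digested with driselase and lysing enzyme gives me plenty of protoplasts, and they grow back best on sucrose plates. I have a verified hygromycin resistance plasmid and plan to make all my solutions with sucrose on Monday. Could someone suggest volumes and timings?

Make your transformation buffer and PEG solution with 200 g/L mannitol. In Ilyonectria, this can mean tens of times more transformants than sucrose or sorbitol, or the difference between some and none. Your plates measure regeneration, and the best sugar for that may nearly fail during transformation.

For 100 mL of buffer, use 20 g mannitol, 0.735 g calcium chloride dihydrate and 5 mL of 1 M Tris-HCl (pH 8.0). It is nearly saturated, so warm it and watch for crystals. Prepare 40% PEG4000 in this buffer.

Add 10 µg plasmid to 200 µL protoplasts suspended in the buffer at 2 × 10⁷/mL. Leave them on ice for 30 minutes, slowly add 1 mL PEG solution, and wait another 30 minutes. Recover overnight at 20 °C in TB3 (3 g yeast extract, 3 g casein hydrolysate and 220 g mannitol per litre), then embed in TB3 agar with 10 µg/mL hygromycin.

Few isolates stand behind this advice. Check yours by counting transformants from all three sugars at 20%, 40% and 60% PEG, in triplicate.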